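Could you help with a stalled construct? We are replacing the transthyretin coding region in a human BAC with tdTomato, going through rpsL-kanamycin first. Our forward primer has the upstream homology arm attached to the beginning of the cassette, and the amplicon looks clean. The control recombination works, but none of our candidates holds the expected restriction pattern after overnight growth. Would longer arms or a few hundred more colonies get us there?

Turn the cassette around before trying either. Your primers point it along the gene, and at human transthyretin that arrangement does not yield stable intermediates, while the opposite one does. Even a self-contained, temporary cassette can affect BAC propagation. Longer arms would just build the same troublesome molecule.

1. Keep your arms and trade the cassette-binding segments. The upstream 50-base arm now precedes the reverse complement of the cassette's last 24 bases. The reverse-complemented downstream arm precedes its first 24.

2. Screen in 96-well format, pairing the upstream flanking primer with an outward-facing kanamycin-end primer, and the downstream one with an outward-facing promoter-end primer. Confirm by pulsed-field digest.

3. Clear out unmodified BAC by retransforming a streptomycin-resistant host under backbone and kanamycin selection. Recheck the digest and streptomycin sensitivity after regrowth.

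4. Restore recombineering and select on streptomycin for tdTomato in the gene's direction. Retransform, digest, and sequence the insert and junctions.

The effect is unexplained and the evidence comes from this locus alone, so try both directions for other genes.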